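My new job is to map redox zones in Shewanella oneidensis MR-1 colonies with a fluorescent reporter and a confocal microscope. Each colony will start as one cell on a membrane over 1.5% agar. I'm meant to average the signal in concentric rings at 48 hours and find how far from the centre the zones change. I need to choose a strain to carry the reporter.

MR-1 swims, and ring averaging needs round colonies. I can't simply rely on hard agar, since a motile E. coli K-12 strain grows asymmetrically on such membranes while its ΔfliC derivative grows symmetrically. Similar distortion would smear my zones, though for Shewanella that is only a reason to look.

I'll measure roundness and size in about 20 colonies at 24 and 48 hours. If they're circular and consistent, the wild type stays. If they're irregular, I'll compare a matched flagellin-free mutant and put the reporter there if its colonies are rounder and more uniform.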